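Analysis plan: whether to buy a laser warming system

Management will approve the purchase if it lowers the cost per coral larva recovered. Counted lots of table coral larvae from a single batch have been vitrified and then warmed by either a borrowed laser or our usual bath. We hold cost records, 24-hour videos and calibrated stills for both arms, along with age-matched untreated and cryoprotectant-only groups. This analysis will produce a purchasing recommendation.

Dividing cost by swimmers could reward the equipment that breaks the most larvae. Pieces of vitrified larvae can apparently survive as small, normally shaped swimmers, making recovery look as much as two or three times cheaper than it is. This has little published support so far, so we will look for it in both arms before costing.

For each lot of N larvae, S will be the number of bodies with control-like outlines and directed forward motion. We will sample about 100 swimmers per group at random and convert their outlines to volumes with V = (4/3)πb²c, taking b as the longer radius and c as the shorter. Each arm's histogram and median will be set against the untreated group, with the cryoprotectant-only group indicating chemical shrinkage.

If sizes agree, cost divided by S can stand. If an arm's swimmers are much smaller, that figure is only its lowest possible cost per surviving larva. As an unvalidated sensitivity check, we will replace S with S × (mean swimmer volume/mean control volume). Should the ranking reverse, we will defer the purchase until settlement is tested, because small swimmers may still have value.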